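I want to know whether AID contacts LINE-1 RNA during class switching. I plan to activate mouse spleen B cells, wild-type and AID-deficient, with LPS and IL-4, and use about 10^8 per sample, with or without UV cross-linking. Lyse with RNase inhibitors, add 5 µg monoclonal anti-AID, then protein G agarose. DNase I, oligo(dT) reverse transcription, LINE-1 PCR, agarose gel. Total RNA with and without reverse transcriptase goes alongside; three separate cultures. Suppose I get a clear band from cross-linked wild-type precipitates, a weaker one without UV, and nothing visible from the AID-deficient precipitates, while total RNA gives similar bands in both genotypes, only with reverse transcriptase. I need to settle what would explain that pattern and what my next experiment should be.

Let's start with the amounts. Our 5 µg of antibody is about 2 × 10^13 molecules. If we allow roughly 10^4 to 10^5 AID molecules per cell, we have 10^12 to 10^13 targets, so antibody is unlikely to run out. UV typically links only a few percent or less of bound RNA, but that can leave ample template for PCR.

Could we just be amplifying abundant RNA stuck to the beads? The AID-deficient sample has the same beads, antibody and similar LINE-1 input. To explain a clear band against a blank, background would have to be perhaps tenfold higher in wild type, with no obvious cause other than AID. Genomic DNA is also a poor explanation, despite the many LINE-1 copies, because total RNA needs reverse transcriptase and the knockout precipitate is blank. AID could still bind many RNAs, but that would limit selectivity without making the association false.

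We should also ask what UV is attaching the RNA to. The weaker untreated band fits a native complex that partly dissociates during washing, with cross-linking preserving more of it. Association formed only after lysis would not readily explain that increase. However, a non-denaturing precipitation can retain a partner such as ORF1p, itself cross-linked to the RNA. That is a realistic alternative to direct contact, and our band cannot separate the two.

So we would read the pattern as AID associating with LINE-1-containing RNA in activated B cells, with direct contact plausible but unproven. Next we should do CLIP, using UV, partial RNase digestion, stringent washes and SDS-PAGE, then recovering RNA from just above AID's roughly 24 kDa position. We keep the knockout and no-UV controls and add a size-matched input. Sequencing will show whether LINE-1 fragments are attached to AID itself, whether they are enriched over abundant RNAs, and whether they look like full-length elements or pieces embedded in host transcripts.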